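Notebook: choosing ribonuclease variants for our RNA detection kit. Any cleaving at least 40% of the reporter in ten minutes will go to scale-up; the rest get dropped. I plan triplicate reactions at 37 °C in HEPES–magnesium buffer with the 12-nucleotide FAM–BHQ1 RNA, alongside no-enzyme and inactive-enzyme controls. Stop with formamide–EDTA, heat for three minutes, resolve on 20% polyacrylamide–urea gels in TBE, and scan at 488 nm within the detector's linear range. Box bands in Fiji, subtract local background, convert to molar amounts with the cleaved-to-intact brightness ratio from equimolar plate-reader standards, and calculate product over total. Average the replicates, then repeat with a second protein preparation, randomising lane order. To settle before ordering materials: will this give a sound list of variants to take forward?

The scanner records FAM emission, so the cleaved fragment will appear bright while the intact reporter is dimmed by BHQ1. Raw band fractions would exaggerate cleavage, and a brightness correction is appropriate. What matters is whether a ratio measured in a plate describes the same molecules inside a gel.

Several other concerns are reasonably covered. Contaminating ribonuclease should show up in the inactive-enzyme control if it is purified alike, and spontaneous hydrolysis would appear without enzyme. Formamide, EDTA and heat should stop the reaction adequately, while a 20% gel can separate a 12-nucleotide substrate from its shorter products. The invisible quencher fragment causes no counting problem, since each reporter contributes one FAM.

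The transferred ratio is harder to defend. Quenching depends on the distance and contact between the dyes. In magnesium buffer, a short RNA can be compact and its dyes can associate, whereas urea and TBE tend to weaken that contact and extend the chain. The intact reporter is therefore likely to be relatively brighter in the gel. Small changes matter, because a fall from 95% to 80% quenching makes it four times brighter. Staying within the detector's linear range does not correct this.

As a rough illustration, suppose the brightness ratio is twenty in the plate but five in the gel. The calculation would overstate intact RNA fourfold, and a variant truly cleaving 40% would score about 14%. Negative controls would still read near zero, and a second preparation would reproduce the error. The ranking would survive, but selection depends on an absolute threshold.

As written, the plan carries a serious risk of discarding good variants. A mismatch is likely, although its size is uncertain. The one change is to calibrate on each gel, using known mixtures of intact and fully cleaved reporter, including one at 40%, loaded in the same stop solution and at the same total amount as the samples. With that calibration, the list should be sound.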